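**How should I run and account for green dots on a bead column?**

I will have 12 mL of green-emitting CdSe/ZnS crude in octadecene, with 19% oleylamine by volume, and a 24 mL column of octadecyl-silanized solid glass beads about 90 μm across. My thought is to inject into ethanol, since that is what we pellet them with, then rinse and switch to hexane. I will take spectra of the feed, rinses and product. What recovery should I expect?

**Best answer:** Your spectra will reflect where the dots go during loading and washing. Those the bed holds appear later in hexane, while the rest leave in the waste. Multiply each fraction's first-exciton absorbance by its dilution factor and volume, then divide by the feed value to get its share.

Expect about 80% in the product if you load with methanol, under which the oil stays a separate phase. Dot-bearing oil may be wetting the beads, though physical trapping could also contribute. I can't give you a figure for ethanol loading. It makes agglomerates that, to the eye, don't attach to flat slides, and it isn't established that a column catches them.

Check that a little crude coats your beads under methanol, then confirm retention on a small column. On your main column, condition with methanol and load 2 mL at 10 mL/min. Taking VE as the volume that flushes out 99.5% of a dye pulse, follow with 2 VE of methanol, 0.5 VE of ethanol and finally hexane.

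Larger injections would need checking, so once capture is confirmed, process your batch as six methanol-loaded runs.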